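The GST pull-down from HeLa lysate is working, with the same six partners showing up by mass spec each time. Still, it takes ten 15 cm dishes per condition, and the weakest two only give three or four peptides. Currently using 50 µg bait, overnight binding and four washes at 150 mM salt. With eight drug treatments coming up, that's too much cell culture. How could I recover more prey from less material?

I would make the lysate more concentrated and shorten the washes, since weak partners depend on concentration to bind and are lost during washing.

- Lyse three dishes in about 0.5 mL, aiming for 5 to 10 mg/mL, with 0.2 to 0.5% NP-40 and protease and phosphatase inhibitors.
- Use 15 to 20 µg bait on 10 µL settled beads, which keeps bait concentrated while reducing background and GST peptides.
- Bind for two hours at 4 °C, then do three cold washes within five minutes in total. Keep 150 mM salt and omit detergent from the last two.
- Digest on the beads in low-binding tubes, moving them to a fresh tube at the last wash.

The largest gain may come from the mass spectrometer. Since you know the six partners, ask for parallel reaction monitoring of about three peptides each, and quantify intensities normalized to bait. Choose data-independent acquisition instead if you also want to discover drug-induced partners.

Before the drug series, split one lysate into the equivalents of one, two and three dishes, in duplicate. Take the smallest input that keeps the weakest two well above a GST-only control, leaving room to measure a decrease. If they remain marginal, follow those two by western blot. Keep reversible drugs in the lysis and binding buffers so their effects persist.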